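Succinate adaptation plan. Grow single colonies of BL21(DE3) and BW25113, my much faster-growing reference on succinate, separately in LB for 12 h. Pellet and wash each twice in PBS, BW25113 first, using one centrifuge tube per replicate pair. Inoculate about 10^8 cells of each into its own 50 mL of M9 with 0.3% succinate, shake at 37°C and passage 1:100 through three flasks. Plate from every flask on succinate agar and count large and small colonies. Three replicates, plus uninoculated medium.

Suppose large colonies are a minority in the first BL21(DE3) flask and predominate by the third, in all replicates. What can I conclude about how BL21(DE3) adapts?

Nothing can be concluded about adaptation yet, because the large colonies may well be BW25113. Each BL21(DE3) culture is washed in a tube that has just held a pellet of the faster strain.

Even 0.1% carryover would put about 10^5 BW25113 cells into the inoculum. Three flasks allow roughly 20 generations, ample for a much faster grower to go from rare to predominant. It would form large colonies and look just like a spreading mutant. Agreement among replicates doesn't help, since all share the same handling, and the uninoculated medium stays clear because it never touches those tubes.

Type several large and small colonies from each replicate alongside both parents. BL21(DE3) is Lac-positive on MacConkey lactose agar and carries the T7 RNA polymerase gene, detectable by PCR, whereas BW25113 is negative for both. Repeat from fresh colonies with a separate sterile tube for every culture. If the large colonies prove to be BL21(DE3) and remain fast on succinate after passage in LB, that supports selection of heritable variants, which are then worth sequencing.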